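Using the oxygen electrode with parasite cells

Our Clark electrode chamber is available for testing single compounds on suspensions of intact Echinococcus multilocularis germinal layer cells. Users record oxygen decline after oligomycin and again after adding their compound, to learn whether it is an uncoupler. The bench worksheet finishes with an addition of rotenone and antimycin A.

1. Check both inhibitors against vehicle, using stocks proven on mammalian cells. Evidence that these parasite cells ignore them comes from one laboratory's Seahorse work.
2. Subtract the final slope only if inhibition gives a clear plateau. Unchanged consumption may include mitochondrial respiration, whichever instrument records it.
3. Otherwise, divide the compound-induced increase in consumption by that run's rate just before addition, which must be well above cell-free drift. This avoids a near-zero denominator. Compare with FCCP and DMSO runs.
4. Confirm depolarization with TMRE, because faster oxygen use alone does not establish uncoupling.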